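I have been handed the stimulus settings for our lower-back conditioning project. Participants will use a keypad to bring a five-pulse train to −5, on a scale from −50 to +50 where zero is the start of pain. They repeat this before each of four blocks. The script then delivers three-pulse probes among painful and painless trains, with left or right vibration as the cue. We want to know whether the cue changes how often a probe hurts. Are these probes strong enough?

My bigger worry should be that they are too strong. Shocks people control probably hurt less than imposed ones, enough to outweigh both the −5 target and the dropped pulses. Most probes could hurt. Each keypad adjustment repeats the bias, so I won't trust rising currents as habituation without checking ratings.

I'll pilot the real, unpredictable sequence, aiming for about half the probes above zero, averaged across cues. If too many hurt, I'll try two pulses or −10. Neither fix is tested, so I'll pilot again and check that the painful train still hurts.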